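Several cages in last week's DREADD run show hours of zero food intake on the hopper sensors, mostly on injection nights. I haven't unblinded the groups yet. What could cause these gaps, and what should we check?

The clustering on injection nights makes me suspect either real feeding suppression, from handling or DREADD activation, or hoppers being knocked when the cages were opened. An hour or two without eating can be normal, but four or more in the dark phase deserves a look.

Stay blinded and pull the raw hopper weights. A perfectly flat, missing or abruptly shifted trace suggests a hopper touching its mount, a loose connection or recording left paused. If the raw weight falls while reported intake stays zero, the software is rejecting bouts, and you may be able to reprocess them.

Then line up the gaps with whatever else you recorded. Falling RER, reduced drinking and overnight weight loss support real fasting, while normal nighttime RER suggests unrecorded eating. Repeated hopper visits without intake suggest jammed pellets or a closed access door. Little movement points to stress, sedation or illness, so check those mice today. A sharp dip in hourly energy expenditure could also mean a torpor-like state, which strong activation of some circuits can cause.

Test the affected sensors with a known weight of about 1 g, and write down exclusion rules before unblinding. Treat confirmed faults as missing data and keep real zeros. Afterward, gaps confined to DREADD mice on drug support a circuit effect, though not necessarily on appetite. Gaps in all drug recipients suggest an off-target effect, and gaps after vehicle implicate handling.

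Next run, habituate with saline for three days and confirm that each hopper hangs freely after you close the lid. If expenditure dipped, measure body temperature too and look for a lower dose that reduces feeding while sparing both.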